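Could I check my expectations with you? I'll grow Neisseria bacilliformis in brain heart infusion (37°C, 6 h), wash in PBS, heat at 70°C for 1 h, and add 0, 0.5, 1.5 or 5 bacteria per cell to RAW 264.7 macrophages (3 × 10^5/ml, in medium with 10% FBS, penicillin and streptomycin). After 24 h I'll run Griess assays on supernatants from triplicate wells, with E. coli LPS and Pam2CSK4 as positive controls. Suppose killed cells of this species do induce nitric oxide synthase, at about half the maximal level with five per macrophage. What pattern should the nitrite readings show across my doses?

Your readout depends on the bacteria acting as a fixed stimulus, so I first considered whether any could survive the heating and multiply. Your top dose is about 1.5 million bacteria per ml, and rare survivors would need many doublings to add appreciably to that. Neisseria form no spores, an hour at 70°C is far beyond what should kill them in a washed suspension, and any survivor would then face penicillin, streptomycin and macrophages. This is very unlikely to distort your doses. The same reasoning covers nitrite consumption: some Neisseria can reduce nitrite, but so few heat-killed cells will not remove micromolar amounts.

The more practical limit is sensitivity at the bottom of the series. At your density, strongly stimulated RAW 264.7 cells might accumulate roughly 20 to 40 µM nitrite in 24 hours, while the Griess assay in medium detects roughly 1 to 2 µM. If five bacteria per cell gives half the maximum and nitrite broadly follows enzyme induction, a simple saturating curve puts 1.5 bacteria at about 23% of maximum and 0.5 at about 9%. A steeper curve would lower both. That could hide the lowest dose in the background, but it would not obscure the overall trend.

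You should therefore see nitrite rise with dose, without reaching a plateau. As rough estimates, expect untreated wells near the medium blank, an increase of 0 to 4 µM at 0.5 bacteria per cell, 4 to 10 µM at 1.5, and 10 to 20 µM at five. The top dose should give about half the LPS signal if your LPS is maximally stimulating, and Pam2CSK4 should also be positive, though not necessarily as high. A lowest dose indistinguishable from untreated cells would be entirely consistent with your expectation.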